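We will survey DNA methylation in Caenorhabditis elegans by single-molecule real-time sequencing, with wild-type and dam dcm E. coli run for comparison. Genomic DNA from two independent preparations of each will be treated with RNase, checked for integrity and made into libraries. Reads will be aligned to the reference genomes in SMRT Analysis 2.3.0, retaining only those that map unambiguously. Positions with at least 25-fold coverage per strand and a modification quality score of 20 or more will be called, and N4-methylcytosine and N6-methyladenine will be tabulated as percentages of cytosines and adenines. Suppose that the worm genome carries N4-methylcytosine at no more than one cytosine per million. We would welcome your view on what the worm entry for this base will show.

The worm entry will almost certainly show far more N4-methylcytosine than the genome contains. As a rough estimate, expect something on the order of a tenth of a percent to one percent of cytosines, against a true value of at most 0.0001%. Nearly all the calls will be false.

The reason is that the instrument infers modification from polymerase timing, which is noisy and depends on sequence context. A quality score of 20 corresponds nominally to a p-value of 0.01 at each position tested. The worm genome has about 35 million cytosines across both strands, so your assumption allows only about 35 modified sites' worth of signal. A 1% error rate would flag about 350,000 positions. Not every flagged position will be labelled 4mC, but even if classification removed 99% of them, false calls would outnumber true ones about a hundredfold.

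The other safeguards do not close that gap. Unambiguous mapping removes most bacterial reads but leaves kinetic errors on real worm reads. Coverage of 25-fold helps detect true sites without lowering the error rate set by the threshold. Two preparations may give reassuringly similar percentages simply because they share that rate, and context-dependent errors can recur at the same positions.

The E. coli comparison should be revealing. Standard K-12 strains are not expected to contain 4mC, so both wild type and mutant will probably show a spurious entry too. Abundant Dam methylation can be detected well because its true sites greatly outnumber the errors.

Sequence whole-genome-amplified worm DNA at matched coverage to measure the background, and use LC-MS/MS with a 4mC standard and enzyme blanks for an independent abundance estimate or upper limit. The sequencing percentage alone should not be presented as evidence that worms carry this base.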